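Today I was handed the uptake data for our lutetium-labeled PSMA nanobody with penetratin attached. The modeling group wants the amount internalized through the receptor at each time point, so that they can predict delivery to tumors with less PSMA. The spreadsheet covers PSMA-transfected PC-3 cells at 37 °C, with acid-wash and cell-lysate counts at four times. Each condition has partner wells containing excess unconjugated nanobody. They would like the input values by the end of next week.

Whatever I label receptor-mediated will be scaled with PSMA density in their model, so a mistake here spreads into every prediction. I could subtract the partner wells and call that conservative, but it might not be. Penetratin conjugates bind cells without the receptor, and unconjugated nanobody can suppress some of that binding. This would inflate my number, while incomplete competition would shrink it. I have no bound in either direction.

What I need most is the effect of the blocker on PSMA-negative cells.

1. I will run the transfectants beside their PSMA-negative parent line, each with and without blocker, at all four times. Cell amount, tracer, blocker and temperature must match.
2. I will put the labeled nanobody without penetratin through the same layout. It should be almost fully blocked on transfectants and hardly bind the parent. Clear blockable binding to the parent would make me suspect trace receptor.
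3. I will strip surface activity with cold acid, count both fractions, and express each as percent of added activity per equal cell amount.
4. For each fraction and time, I will compute S = (unblocked − blocked) in transfectants − (unblocked − blocked) in parent cells. For independent wells, its standard error is the square root of the sum of the four squared standard errors. S divided by the unblocked transfectant value gives the specific fraction.
5. I will compare the two blocked values. Agreement supports the estimate. If the transfectants retain more, competition may be incomplete or the backgrounds may differ, so I will titrate blocker on both and mark S as approximate.

If the parent shows no drop, the existing subtraction will do. Otherwise the modelers get the internalized S, with a note that the evidence for this effect is narrow and the correction unvalidated. Anything I send before then will be headed "blockable uptake."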